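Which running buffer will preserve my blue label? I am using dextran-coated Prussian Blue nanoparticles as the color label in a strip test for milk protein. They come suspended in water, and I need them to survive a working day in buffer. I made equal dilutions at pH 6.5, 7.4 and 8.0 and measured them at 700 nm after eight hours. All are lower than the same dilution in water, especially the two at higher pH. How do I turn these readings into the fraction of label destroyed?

You will need to repeat the run with a separate starting reading in each buffer, taken immediately after mixing. Your present numbers combine two effects.

One is decomposition, which generally takes hours near neutral pH. The other is a reversible equilibrium that settles in seconds, probably as water bound to surface iron loses a proton. Between mildly acidic water and pH 7.4, it pushes the absorption band to shorter wavelengths and can remove about a fifth of the peak signal with no loss of particles. Its size depends on pH, so comparing everything with water penalizes your three buffers unequally.

1. Bring each buffer to the working temperature and prepare a particle-free blank of it.
2. Add particles to one tube at a time, mix, and measure within 60 seconds. Assign that tube's reading the value 100%.
3. Measure several times over the next few minutes. If the signal is dropping fast, which is most likely at pH 8.0, extend the curve back to the mixing time for your reference.
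4. Follow the same tubes for eight hours, always at 700 nm.
5. Recheck the pH, particularly at 6.5, where a small drift can noticeably change the color.
6. Subtract the blanks and calculate fraction lost = 1 − A(eight hours) / A(just mixed), using the same tube for both values.

Rank the buffers by that fraction, remembering that absorbance is an indirect measure of intact label.

The estimate of a fifth comes from one albumin-coated preparation, so do not use it to correct your dextran data. You can test your own particles by bringing a newly mixed portion back to the stock's pH and allowing for the extra volume. If the original spectrum returns, that supports a reversible change, and incomplete recovery suggests some real loss. Make sure the portion stays clear, because aggregates scatter light and can imitate recovery.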